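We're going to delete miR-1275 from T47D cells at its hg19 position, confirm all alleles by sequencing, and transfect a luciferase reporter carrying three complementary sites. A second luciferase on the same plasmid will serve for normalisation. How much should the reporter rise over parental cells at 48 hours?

Transfection efficiency needn't trouble you, since both luciferases travel together. Consider instead that your sensor responds to a short sequence from any origin, while your edit removes one origin listed in an incomplete catalogue. Whatever is made at uncatalogued sites remains available to act.

For miR-1275, the listed site is on chromosome 6, and the other possibility is transcribed ribosomal DNA, most of which older assemblies exclude. Any active microRNA from there would blunt the rise, tempting you to conclude that miR-1275 represses nothing in T47D.

I can't give you a fold change, because the annotated gene may or may not be the only source. The literature is divided. The repeats aren't proven to yield mature RNA, and in MCF-7 cells deletion can erase the RT-qPCR signal and raise a target's expression. Look up the mature sequence in a telomere-to-telomere assembly for candidate loci, then measure mature miR-1275 in your clones and parental cells before transfecting. If it is gone, any repression it caused should lift. If it persists, don't read a flat reporter as evidence of inactivity.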